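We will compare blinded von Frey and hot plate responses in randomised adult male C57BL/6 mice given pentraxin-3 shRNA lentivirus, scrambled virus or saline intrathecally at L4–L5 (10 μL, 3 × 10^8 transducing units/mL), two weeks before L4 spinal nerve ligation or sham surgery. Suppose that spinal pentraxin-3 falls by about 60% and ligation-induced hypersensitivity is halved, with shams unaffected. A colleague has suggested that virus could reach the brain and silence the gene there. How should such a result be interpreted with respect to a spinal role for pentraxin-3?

If the spinal attribution were wrong despite clean controls, the likeliest unseen step would be delivery, since scrambled virus and shams do not reveal where silencing occurs. Ten microlitres is substantial against roughly 35–40 μL of mouse cerebrospinal fluid, so some virus could travel rostrally. However, the dose is only 3 × 10^6 transducing units, and the vector does not replicate, is diluted and cleared, and penetrates tissue poorly. Explaining halved hypersensitivity would require substantial knockdown within brain pain circuits, whereas scattered transduction of surface cells is more likely. The 60% spinal reduction already provides a sufficient local explanation.

Lumbar roots and dorsal root ganglia are more plausible additional targets because they lie beside the injection. A contribution from them would broaden the site to include sensory afferents, but would not make it supraspinal. Unchanged sham responses also argue against general analgesia or motor impairment.

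The result should therefore be read as supporting a contribution of spinal pentraxin-3 to ligation-induced hypersensitivity, with brain silencing an unlikely explanation. Measuring pentraxin-3 in brainstem and L4 ganglia from the same animals would sharpen the localisation, but is needed only for a claim that the effect arises exclusively within the cord.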